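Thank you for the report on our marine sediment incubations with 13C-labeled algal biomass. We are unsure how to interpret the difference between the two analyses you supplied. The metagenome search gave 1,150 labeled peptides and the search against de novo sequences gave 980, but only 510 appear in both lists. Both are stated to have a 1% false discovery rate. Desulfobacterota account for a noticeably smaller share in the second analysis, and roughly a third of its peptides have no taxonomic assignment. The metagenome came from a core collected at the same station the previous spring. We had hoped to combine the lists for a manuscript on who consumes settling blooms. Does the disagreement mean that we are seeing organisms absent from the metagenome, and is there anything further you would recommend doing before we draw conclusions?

Some of the difference may come from organisms absent from the metagenome, but the disagreement alone does not show that. Much of it probably reflects the methods. De novo sequencing needs unusually complete spectra and misses many peptides that a database search finds. The 1% false discovery rate limits wrong matches within each search, without implying equal coverage or validating the labeling calls.

Unassigned peptides can reflect sequencing errors, conserved sequences or gaps in reference databases. They could also explain the smaller Desulfobacterota share simply by enlarging the denominator. In a loosely filtered de novo database, wrong variants of the same mass can also outscore real peptides and still beat the decoys, crediting their label to the wrong taxon or none.

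We recommend the following, in order:

1. Recompare the lists with isoleucine and leucine treated as identical and modifications ignored. Assign taxonomy by the same method, then recalculate shares among assigned peptides only.
2. Match the 470 peptides unique to the de novo search against the translated metagenome, including unbinned contigs. Exact matches indicate search or gene prediction differences, while near matches suggest strain variants or sequencing errors. Where both searches explain the same spectrum differently, inspect the fragment evidence.
3. Search the remainder against the alga's proteins, contaminants and broad marine references. Residual algal protein is particularly important because it is labeled without anyone having consumed it.
4. Check the de novo score cutoff and repeat the search at several values, starting above 0.99 for Casanovo, since discarding wrong matches afterward does not restore the correct ones. The best cutoff for sediment is uncertain, so choose the one giving the most replicated labeled peptides from plausible organisms.
5. Run one search combining the metagenome, algal and filtered de novo sequences, rather than merging the lists, whose union would not retain a 1% error rate. Assess de novo-only matches separately, since sequences derived from the same spectra can make decoy estimates optimistic.
6. Apply identical labeling criteria to unlabeled controls, if available, and require several distinct labeled peptides per taxon across replicates.

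If many convincing, nonalgal peptides remain unmatched, missing organisms become a good explanation, and sequencing DNA from the incubations is the best test. Otherwise, base the manuscript on taxa supported by both analyses and report the rest as provisional. Describe them as assimilating algal carbon, since Desulfobacterota in particular may acquire it through fermentation products.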